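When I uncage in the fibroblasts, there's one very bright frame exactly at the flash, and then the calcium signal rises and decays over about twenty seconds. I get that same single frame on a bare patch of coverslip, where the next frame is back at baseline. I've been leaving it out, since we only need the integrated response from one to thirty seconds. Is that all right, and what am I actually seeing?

Yes, leaving it out is fine. You are seeing the flash itself, either leaking through the emission filter or exciting brief fluorescence in the glass and optics. Its appearance on bare coverslip shows that it is optical, and the return to baseline in the next frame shows that the detector recovers promptly. The slower rise and decay is the calcium response.

To keep the analysis consistent:

1. Use the bright frame to define time zero, and exclude it by the same rule in every recording, including controls. Just make sure its exposure ends before your window opens at one second.
2. Take the baseline only from frames before the flash, subtract background, and integrate ΔF/F0 from one to thirty seconds.
3. Mark the frame as missing before any smoothing or bleach correction, so that it cannot spread into neighboring points. Keep the original timestamps.

Your methods could simply say, "The frame coinciding with the flash contained an optical artifact, also present in cell-free regions, and was excluded." Save one bare coverslip trace to support that.

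There is no need to change the rig. If you later want the earliest part of the rise, trigger the flash between exposures or try an extra UV blocking filter in the emission path.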